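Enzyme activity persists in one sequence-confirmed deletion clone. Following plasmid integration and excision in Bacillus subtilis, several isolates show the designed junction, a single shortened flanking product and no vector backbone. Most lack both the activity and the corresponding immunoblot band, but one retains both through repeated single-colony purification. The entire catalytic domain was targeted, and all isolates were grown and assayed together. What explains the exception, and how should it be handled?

The exceptional clone most likely retains a functional copy of the gene somewhere else in its genome. The region may have duplicated before or during plasmid integration, so that excision deleted only one copy, or a rearrangement may have displaced the gene. Junction sequencing proves that a deletion allele exists, but does not prove that the gene is absent. Flanking PCR misses a copy that has lost a primer site, and can favour the short product even when both are present. Retention of both activity and the immunoblot band argues against an unrelated compensating enzyme, while repeated purification makes a mixed culture unlikely.

The quickest test is PCR with two primer pairs inside the deleted catalytic region. Use freshly prepared genomic DNA from the same culture that is assayed for activity, alongside the parent, an inactive sibling and a water control. Sequence any product to confirm its identity. A product in the parent and the exception alone establishes that the gene was retained.

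If those reactions are negative, the remaining candidate is an upregulated paralogue that both performs the reaction and cross-reacts with the antibody. Genome sequencing and mass spectrometry of the enriched protein would be the way to identify it.

For practical purposes, freeze the clone with a clear warning and exclude it from the knockout analysis, recording why. Continue with two or three inactive isolates, ideally from independent integrants, once they have tested negative by internal PCR. Complement one at an ectopic site such as amyE to show that both the band and the activity return. The exception does not undermine the assignment of the activity to this gene.

Mapping the extra copy is worthwhile mainly if such clones recur or the true deletions grow poorly, since that suggests selection to keep the gene and possible suppressors in the other isolates. In that case, sequence the exception, a sibling and the parent, using read depth to detect duplication and long reads to locate it.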